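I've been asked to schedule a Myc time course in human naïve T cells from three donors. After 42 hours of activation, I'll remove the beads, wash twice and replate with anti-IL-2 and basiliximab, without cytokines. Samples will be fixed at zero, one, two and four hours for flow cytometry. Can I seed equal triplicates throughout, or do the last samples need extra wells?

I'm taking away a survival factor and then measuring whatever remains. Given long enough, that leaves too few cells for a dependable estimate. It is why four-day division assays need about 30 U/mL IL-2 added with these blockers, which sustains the cells without extending division.

But those losses build over days, and my last sample is fixed at four hours. I should have ample cells throughout, so antibodies alone will do.

I'll seed equal triplicates for each of the four times, making twelve wells per donor and 36 altogether. I'll stagger the donors by twenty minutes, fix each sample on time, and stain them all together.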